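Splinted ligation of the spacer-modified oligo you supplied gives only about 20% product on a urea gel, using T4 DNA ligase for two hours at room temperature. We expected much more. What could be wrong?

The likeliest cause is the spacer sitting close to the nick, since T4 DNA ligase works best with well-paired DNA on both sides. If it's within about five or six bases, try five times more ligase overnight at 16 °C. The lasting fix is to move the nick about 10 bases away. If the splint spans the spacer, also try versions with one to three unpaired bases opposite it. For a lone nucleotide on hexaethylene glycol, start with two Ts and avoid longer A runs, which stack and probably hold the nick out of reach.

The other causes worth checking are these:

- Excess splint can put the two strands on separate splints. Use spacer oligo, splint and partner at about 1:1.2:1.5, starting from 1 µM, and cool slowly from 90 °C before adding enzyme.
- The 5′ phosphate may be incomplete, especially if added enzymatically. Check the donor's specification, and treat with T4 PNK and ATP.
- ATP and DTT deteriorate in repeatedly thawed buffer, so use a fresh aliquot.

The quickest test is to run your current reaction beside a PNK-treated one and a spacer-free control, all in fresh buffer, sampling at two hours and overnight. A poor control points to reagents or annealing, rescue by PNK to phosphorylation, and a slow climb with only the spacer oligo to geometry. A band about one nucleotide above the donor suggests stalled adenylate, so try ATP at or below 33 µM. Measure conversion against the limiting strand, since excess oligo makes yields look low.

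If it still stalls, send us the sequences, lot number and gel image so we can review the design and the batch's QC.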